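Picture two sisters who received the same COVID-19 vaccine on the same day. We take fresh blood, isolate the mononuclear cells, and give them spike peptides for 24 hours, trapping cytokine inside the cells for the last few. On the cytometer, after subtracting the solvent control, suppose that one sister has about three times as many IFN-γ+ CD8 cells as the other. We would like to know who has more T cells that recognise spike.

They might have exactly the same number. The cells that recognise spike release IFN-γ, and within a day it has prompted MAIT, γδ and NK cells to make their own. Those neighbours can become most of what lights up, and most MAIT cells carry CD8.

Let's try some imaginary numbers. Give both sisters a true response of 0.3%, and let one MAIT cell in ten join in. If MAIT cells fill 1% of the first sister's CD8 gate, she reads about 0.4%. If they fill 9% of the second's, she reads about 1.2%.

Why didn't subtraction save us? Nothing started the chain in the solvent well. Would CD69 help? No, the neighbours turn that on too.

So you must sort out lineage first. Gate live, single CD3+ cells, which loses the NK cells. Throw out TCRγδ+ cells, then the Vα7.2+CD161-high MAIT cells. Only now gate CD4 and CD8, take the IFN-γ+ percentage of each, and subtract the matching control. Better still, end the culture at about eight hours, before the neighbours get going.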